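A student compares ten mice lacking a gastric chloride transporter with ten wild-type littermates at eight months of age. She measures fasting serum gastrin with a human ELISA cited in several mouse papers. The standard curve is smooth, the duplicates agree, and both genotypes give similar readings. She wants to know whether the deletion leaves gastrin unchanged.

**Can she report unchanged gastrin?**

Not yet. Even a human kit published for mice can miss established mouse hypergastrinaemia. Evidence for this is limited, so she should test her own kit.

**What should she run?**

Alongside spike and dilution checks, she needs sera from several mice known to have high gastrin, such as acid-deficient mutants, and matched normal controls. Human spikes cannot demonstrate recognition of mouse gastrin, and cross-reacting material can dilute linearly.

**What if those two control groups read alike?**

Her null result is uninformative. She should remeasure unthawed aliquots with a mouse-validated radioimmunoassay.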